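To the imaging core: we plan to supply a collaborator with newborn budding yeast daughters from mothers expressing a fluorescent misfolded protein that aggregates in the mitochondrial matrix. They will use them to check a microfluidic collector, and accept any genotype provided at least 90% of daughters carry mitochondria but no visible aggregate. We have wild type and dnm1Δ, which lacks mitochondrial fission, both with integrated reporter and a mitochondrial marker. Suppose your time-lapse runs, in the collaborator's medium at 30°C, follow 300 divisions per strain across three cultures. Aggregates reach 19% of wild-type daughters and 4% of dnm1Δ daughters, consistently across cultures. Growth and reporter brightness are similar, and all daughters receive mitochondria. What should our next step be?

The collaborator needs at least 90% of daughters to have mitochondria and no visible aggregate. Since every daughter received mitochondria, wild type gives 81% and dnm1Δ gives 96%. The mutant result represents about 12 failures in 300, with a plausible failure rate of roughly 2% to 7%. Agreement across three cultures makes a lucky sample unlikely.

Now trace the misfolded protein from the mother onward. It might simply be made in smaller amounts in the mutant, but similar reporter brightness argues against that. Once in the matrix, it could gather into fewer clumps, stay anchored in the mother, or remain dispersed and pass unseen into the bud. Those possibilities would matter if we were claiming a mechanism of retention. The specification concerns only visible aggregates, however, so any of them is acceptable.

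At division, a strain without fission might produce clean daughters by failing to pass on mitochondria at all. Your marker rules that out in the divisions observed. Its interconnected network could also make a spot harder to distinguish, but an aggregate should still stand out against matrix fluorescence, and the reporter is no dimmer. Poor health is another possible cost, yet growth is similar, and you measured it in the collaborator's own medium.

After separation, a daughter keeps making the reporter and could eventually form an aggregate of her own. That is a reason to deliver the cells as newborns, which is already the plan, and it applies to either strain. The altered mitochondrial shape might matter in a study of normal ageing, but these cells are for checking a collector, and any genotype is accepted. A rescue experiment or a second fission mutant would therefore not change what we supply.

Our next step should be to prepare and supply newborn dnm1Δ daughters, using the same medium and 30°C conditions as the time-lapse runs. Score a sample of the first batch at handover for mitochondria and visible aggregates, so that the figure describes the cells actually delivered. I am confident that the strain meets the requirement under the conditions tested, and I expect the delivered batch to pass too.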